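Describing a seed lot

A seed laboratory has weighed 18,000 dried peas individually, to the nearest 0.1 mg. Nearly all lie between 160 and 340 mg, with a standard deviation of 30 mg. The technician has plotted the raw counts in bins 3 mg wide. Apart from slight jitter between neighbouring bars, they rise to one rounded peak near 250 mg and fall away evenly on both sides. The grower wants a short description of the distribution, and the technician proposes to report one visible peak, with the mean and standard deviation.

The proposed description is sound. A single peak deserves suspicion when the drawing method could have merged two. This happens with smoothed curves, such as the default violin from R's `vioplot`, which spread each observation over its surroundings. Two equal groups about two and a half within-group standard deviations apart can then appear as one bulge, even in a very large sample. Very wide histogram bins can also conceal a valley.

Here the figure shows raw counts in bins only a tenth of a standard deviation wide. About sixty bars span the main range, and the central ones hold hundreds of peas each. No curve has been smoothed across them, so an appreciable valley would appear as a run of shorter bars. The figure can be read as it stands.

The technician should calculate the usual summaries, attach the histogram with its bin width, and write that the weights show one roughly symmetric peak, with no visible evidence of multimodality. This describes the weights, as requested, and makes no claim about how many varieties the lot contains.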